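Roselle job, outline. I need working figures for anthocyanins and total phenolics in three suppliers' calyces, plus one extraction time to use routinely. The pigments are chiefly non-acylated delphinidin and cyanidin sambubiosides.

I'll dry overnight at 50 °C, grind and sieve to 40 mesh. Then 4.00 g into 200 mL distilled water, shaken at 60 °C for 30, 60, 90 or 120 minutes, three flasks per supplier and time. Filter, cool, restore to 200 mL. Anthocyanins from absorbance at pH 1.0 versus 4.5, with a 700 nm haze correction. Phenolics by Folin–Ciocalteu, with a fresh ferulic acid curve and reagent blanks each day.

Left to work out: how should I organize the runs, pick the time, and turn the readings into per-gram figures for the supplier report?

Roselle's sambubiosides are very water-soluble, and its own acids bring the extract to roughly pH 3, where they are fairly stable at 60 °C. Aqueous ethanol would matter if the main compounds were poorly soluble in water, but the pigments and major phenolic acids are polar. With fine powder and 50 mL per gram, water will give sound working figures.

Run the 36 flasks as three daily blocks of 12, each containing every supplier and time once, in random order. Plot yield against time, and choose the shortest time at which both measures are within about 5% of their maximum for all suppliers. That will probably be 30 or 60 minutes.

For anthocyanins, calculate A as (A520 − A700) at pH 1.0 minus the same difference at pH 4.5. With a 1 cm cell, cyanidin-3-glucoside equivalents in mg/L equal A × dilution factor × 449.2 × 1000 / 26,900. Each flask represents 0.200 L per 4.00 g, or 0.050 L/g, so mg/g equals 0.835 × A × dilution factor.

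For phenolics, read the blank-corrected absorbance against that day's curve in mg/L, then multiply by the dilution factor and 0.050 to get mg ferulic acid equivalents per gram.

Report each supplier's mean and standard deviation from the three flasks at the chosen time, per gram of calyx dried at 50 °C, with the equivalents and extraction conditions stated under the table.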